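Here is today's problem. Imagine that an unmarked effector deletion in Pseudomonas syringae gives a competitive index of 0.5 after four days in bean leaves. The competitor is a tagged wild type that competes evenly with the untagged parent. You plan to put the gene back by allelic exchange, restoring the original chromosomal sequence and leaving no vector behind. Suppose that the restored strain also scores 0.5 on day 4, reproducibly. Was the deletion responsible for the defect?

Anyone who quickly answers "too early to tell" would be throwing away a valid result. I can see where that answer comes from. When subtle effector mutants of this bacterium are complemented from a plasmid, rescue in bean leaves trails the defect. You see none on day 4, and you wait until about day 14 before judging the construct. The suspected reasons are abnormal gene dosage or expression and the burden of carrying a vector.

But look at how our gene goes back. It sits at its original locus, at its original copy number, under its original regulation, and there is no vector to carry. Neither explanation has anything to act on. If the deletion were the only thing wrong, this strain would simply be the parent again, and it would grow like the parent from the start.

So read the number in the ordinary way. The output ratio divided by the input ratio should have returned to 1, and it has stayed at 0.5. Attribute the defect to a change elsewhere in the genome, and remake the deletion from the parental stock.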